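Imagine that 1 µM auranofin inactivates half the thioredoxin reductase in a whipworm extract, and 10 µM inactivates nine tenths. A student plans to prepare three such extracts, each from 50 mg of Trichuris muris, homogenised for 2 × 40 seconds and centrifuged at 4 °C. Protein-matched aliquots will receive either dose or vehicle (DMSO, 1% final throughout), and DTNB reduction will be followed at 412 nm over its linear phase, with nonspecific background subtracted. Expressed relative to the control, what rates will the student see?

Let's follow the enzyme from worm to cuvette. Some stays in unbroken tissue and leaves with the pellet, and a little may be damaged during homogenisation. We split each extract afterwards, so those losses lower treated and control rates alike. Some auranofin will bind other protein thiols, but our assumed inactivation already describes what happens in extract.

Next we add DMSO, which could affect the enzyme or the colour. At 1%, we expect a small effect at most, and every aliquot contains the same amount. Even a 10% solvent inhibition would divide out, so it cannot pass for drug action.

Finally, the surviving enzyme passes electrons from NADPH to DTNB, producing yellow TNB, which stays in solution for us to measure. Extract thiols and other reductases also produce TNB. If they supplied a fifth of the control signal and went uncorrected, we would read 60% and 28%. However, free thiols react mostly in an early burst, and we are taking the linear slope and subtracting nonspecific background. What remains should track active thioredoxin reductase.

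We therefore expect about 50% of the vehicle rate at 1 µM and about 10% at 10 µM, even if absolute activities differ among the three extracts.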